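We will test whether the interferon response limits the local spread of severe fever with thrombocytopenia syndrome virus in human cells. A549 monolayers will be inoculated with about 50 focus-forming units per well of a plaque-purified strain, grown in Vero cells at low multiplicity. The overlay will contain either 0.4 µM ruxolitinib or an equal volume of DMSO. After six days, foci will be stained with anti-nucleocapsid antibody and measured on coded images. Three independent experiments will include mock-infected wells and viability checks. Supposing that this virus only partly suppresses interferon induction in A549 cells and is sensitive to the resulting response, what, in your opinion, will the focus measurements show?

Let's follow one focus outwards. The first infected cell releases virus and, because suppression is incomplete, some infected cells also release interferon. That diffuses to neighbours and makes them harder to infect. Ruxolitinib blocks JAK1 and JAK2, so those neighbours should stay permissive even while interferon is being made.

What does this assay need from our materials? Focus assays are often run in Vero cells, which cannot make type I interferon and would show little drug effect. A549 cells both make it and respond to it. We might worry that a Vero-grown stock carries defective particles or interferon-λ that protects the monolayer from the outset. However, plaque purification and low-multiplicity growth limit defective particles, and dilution to 50 focus-forming units should leave negligible carryover. Antibody staining also means we don't need the virus to kill cells to see its spread.

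Could the virus already block signalling so well that the drug adds nothing? Its NSs protein does sequester STAT2, but only inside infected cells. The uninfected cells ahead of the focus can still respond, and those are the cells that determine spread.

Finally, would 0.4 µM be enough for six days? It is well above the concentration needed to inhibit the isolated kinases and within the active range in cells. We would need to lose most of that activity to erase the effect, which is unlikely. Some residual signalling would only narrow the difference, and our viability checks cover toxicity.

We should therefore see clearly larger foci with ruxolitinib than with DMSO. Focus numbers should change much less, although a few otherwise tiny foci may become countable. We would compare the area or diameter of well-separated foci and read the increase as evidence that JAK-dependent interferon signalling limits local spread, without distinguishing type I from type III interferon.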